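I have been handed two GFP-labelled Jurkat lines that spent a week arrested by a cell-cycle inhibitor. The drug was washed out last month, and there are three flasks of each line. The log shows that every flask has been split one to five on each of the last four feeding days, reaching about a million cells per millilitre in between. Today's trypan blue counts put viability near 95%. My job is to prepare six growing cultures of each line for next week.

My first question is whether these unstained cells can divide. Straight after a long drug arrest, I could not assume so, because cells may keep their membranes and GFP yet never resume growth. At that stage I would follow independent washed cultures and estimate the fraction that regrew for each line.

But every flask here has already refilled after four fivefold splits. That is a 625-fold expansion, or about nine doublings, so any cells that remained arrested are now a negligible share. I can use the counts in the ordinary way.

I will mix each flask, dilute a sample with an equal volume of trypan blue, and count it on the haemocytometer. Viable cells per millilitre equal the mean unstained count per large square times 2 times 10,000. Each 10 mL culture, seeded at 200,000 per millilitre, needs two million viable cells.

I will seed two cultures from each flask, add one spare per line, and keep to the normal splitting routine. A regrowth pilot would tell me nothing that I need.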